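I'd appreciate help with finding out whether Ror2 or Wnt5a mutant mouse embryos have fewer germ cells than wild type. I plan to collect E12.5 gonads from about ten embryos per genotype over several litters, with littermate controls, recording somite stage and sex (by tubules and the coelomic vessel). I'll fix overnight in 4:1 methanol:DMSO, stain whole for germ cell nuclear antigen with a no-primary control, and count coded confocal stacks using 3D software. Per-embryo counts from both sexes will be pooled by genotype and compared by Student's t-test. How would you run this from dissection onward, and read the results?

Whole-mount counting relies on tissue thin enough to stain and image throughout, with separable nuclei and a marker that is switched on. E12.5 gonads suit it well: they are small, and their germ cells have large, round nuclei that express this antigen.

Pooling assumes that the sexes have similar counts. At E12.5 both are still proliferating, with meiotic entry and male arrest largely ahead, so any difference should be modest. Even a 20% sex difference, with a 7:3 split in one group and 3:7 in the other, would shift the comparison by only about 8%. That would neither create nor hide a substantial loss.

Staging and sexing by eye assume normal anatomy. These mutants, especially Wnt5a, have shortened tails and may have less distinct testis cords, so tail somites can understate their age. Your littermate controls already cover age reasonably well, and PCR can settle any doubtful sex.

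Your plan is sound, and I would run it as follows. Dissect in cold PBS, leaving the mesonephros attached so that you keep both ends of each gonad. Record stage and sex before fixation, and save tissue for genotyping. Fix overnight at −20°C, rehydrate gradually, block with detergent present, and incubate in primary for one to two nights at 4°C. Wash thoroughly, apply a secondary matched to the primary's isotype, counterstain, clear and mount with spacers. Image the full depth at roughly 2 µm steps, then check one set of segmentation settings against manual counts, including crowded cords.

Sum both gonads for each embryo, plot the counts marked by sex and litter, and compare each mutant with its own controls by your t-test. With roughly 25% variation between embryos, ten per group should detect a loss of about a third. I would expect lower counts in the mutants, probably more so for Wnt5a. That would mean fewer gonadal germ cells, without distinguishing impaired migration, survival or proliferation.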